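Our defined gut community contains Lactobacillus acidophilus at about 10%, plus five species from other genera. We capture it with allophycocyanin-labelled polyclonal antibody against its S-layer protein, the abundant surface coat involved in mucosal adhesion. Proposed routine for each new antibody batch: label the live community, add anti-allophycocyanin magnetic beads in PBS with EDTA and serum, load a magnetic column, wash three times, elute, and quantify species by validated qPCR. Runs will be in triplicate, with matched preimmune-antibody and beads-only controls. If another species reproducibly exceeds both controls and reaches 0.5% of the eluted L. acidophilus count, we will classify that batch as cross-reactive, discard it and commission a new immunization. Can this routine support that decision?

I need to know whether anything besides cross-reactivity could put another species in the eluate at 0.5% of the target count and above both controls.

I'll start with carryover. Each other species averages about 18% of the input, so even with full target recovery it needs roughly 400-fold depletion to fall below the threshold. Three washes might not achieve that, but ordinary trapping, bead adhesion and nonspecific immunoglobulin binding should also appear in the controls. The validated qPCR deals with species misassignment.

What differs in the immune run, though? It is the only column that retains much L. acidophilus. Anything attached to those cells is captured with them, whereas in both controls the same small clumps should wash through. A perfectly specific antibody could therefore enrich another species over both.

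How much attachment would it take? The threshold is one partner cell per 200 target cells, or one ten-cell cluster per 2,000. That is very little for a live organism with an adhesive coat, outnumbered nine to one by potential partners. I don't know that this community coaggregates, but nothing stated excludes it at that level. EDTA weakens cation bridges without reliably breaking hydrophobic or protein-mediated contacts, serum is not a dependable disaggregant, and washing mainly removes unattached cells. Triplicates would simply reproduce the effect. S-layer protein is also noncovalently anchored, so some could shed onto neighbours and be correctly recognized there.

Either route would condemn a good batch, and probably its replacement too. Both require L. acidophilus to be present, while true cross-reactivity does not, so leaving it out separates the explanations. The other five species must be grown without it, since removing it afterwards could leave transferred coat behind. That also removes my denominator, so I would compare their absolute recovery with the target count from a parallel complete-community run. With no target to absorb antibody, this should be, if anything, a stricter test of direct binding.

The routine as written cannot justify discarding a batch. I would add the five-species community grown without L. acidophilus, at matched cell numbers for those species and with the same controls, and commission a new immunization only if the suspect species still exceeds both controls and reaches the threshold there.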